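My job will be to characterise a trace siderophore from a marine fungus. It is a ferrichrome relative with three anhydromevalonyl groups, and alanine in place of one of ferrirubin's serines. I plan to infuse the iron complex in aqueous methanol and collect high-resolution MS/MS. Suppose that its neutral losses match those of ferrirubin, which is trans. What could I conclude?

I would be arguing from resemblance to one isomer. That counts only if the other isomer would look different, and fragmentation can conceal in one chemical form a difference that it reveals in another. With iron bound, ferrirubin resembles its own cis isomer, so my match would support kinship and leave geometry open.

I should strip a portion with excess 8-hydroxyquinoline (60 °C, 30 minutes), extract five times with chloroform, desalt the aqueous layer and fragment the iron-free [M+H]⁺. Prominent loss of internal hydroxyornithine, 130.074 Da, with every acyl group retained, would point to trans. Mostly successive acyl losses of 112.052 Da would point to cis. The rule is unexplained and rests on few compounds, so I'll report an MS/MS assignment and seek standards if the pattern falls in between.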